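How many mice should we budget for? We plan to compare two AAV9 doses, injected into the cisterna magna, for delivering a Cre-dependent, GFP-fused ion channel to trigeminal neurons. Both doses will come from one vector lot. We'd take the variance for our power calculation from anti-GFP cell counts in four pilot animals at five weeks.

Variation between lots would be the usual concern, but you're using only one.

Your calculation assumes, though, that the pilot's scatter reflects the animals. When individual signals lie close to a decision line, the scatter also reflects where that line falls, and extra replicates won't recover what goes undetected.

Cre-dependent tagged GluCl, given intrathecally by AAV, can be too weak in dorsal root ganglion neurons for antibody scoring, probably because little of the fusion accumulates. Your channel and route differ, so I only suspect the same. If so, you'd size the experiment on unstable, probably low counts.

Settle the readout before the numbers. Run amplified in situ hybridisation for GFP mRNA in the pilot, scoring roughly 300 neurons per mouse against a cutoff two standard deviations above mean negative-probe background. Add Cre-negative mice at each dose to measure leak. Base your group size on those counts, and adopt the antibody only if neighbouring sections show distinct positives in matching proportions.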